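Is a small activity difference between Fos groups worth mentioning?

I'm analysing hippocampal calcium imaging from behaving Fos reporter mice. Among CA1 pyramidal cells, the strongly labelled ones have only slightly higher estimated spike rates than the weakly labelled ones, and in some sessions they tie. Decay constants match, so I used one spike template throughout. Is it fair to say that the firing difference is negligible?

Best answer: Calling it negligible would probably understate it. Your template treats a spike as equally bright everywhere, but in slice recordings Fos-induced CA1 neurons give a smaller calcium response to the same spikes. Their decay and intrinsic electrophysiology remain similar, so your matching constants prove nothing about scale. A slight excess is likely bigger than it looks, and even the ties suggest more spikes or different patterning.

To find out how much, combine imaging with current clamp in neighbouring cells of each class, expressing your indicator as usual. Trigger fixed spike counts, bursts included, and calculate g = strongly labelled area per spike / weakly labelled area per spike. Provided responses are near linear, divide your strong-to-weak ratio of integrated ΔF/F per second by g, with uncertainty across mice. Also check how many known spikes your template recovers in each class at realistic noise.

Until then, report the observed difference as a probable underestimate. Keep that wording cautious, because support comes from limited slice work in a single reporter line.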